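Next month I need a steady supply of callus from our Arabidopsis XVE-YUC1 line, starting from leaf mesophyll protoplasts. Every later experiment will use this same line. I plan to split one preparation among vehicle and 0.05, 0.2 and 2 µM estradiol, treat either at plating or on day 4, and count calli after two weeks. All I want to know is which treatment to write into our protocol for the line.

Every well of an inducible line carries whatever that line does without inducer, and that baseline need not be wild type's. Uninduced XVE-YUC1 protoplasts in Col-0 form callus more often than wild type, probably because a leak supplies a little helpful auxin. If I were asking whether YUC1 promotes callus, induced versus vehicle would hide that gain, and I would need identically treated wild type at every dose, including zero.

But I am only picking a treatment for one line. All my wells come from the same preparation and share the same baseline. Whether a head start comes from a leak, comes from the insertion site or is absent altogether, the treatment that gives the most callus is still the one I want. Wild-type counts could not change the ranking.

So I will go ahead within the line. I will match DMSO and plating density across wells, score calli per cell plated on day 14, and repeat with fresh preparations. The treatment with the best consistent yield goes into the protocol, even if it is vehicle.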